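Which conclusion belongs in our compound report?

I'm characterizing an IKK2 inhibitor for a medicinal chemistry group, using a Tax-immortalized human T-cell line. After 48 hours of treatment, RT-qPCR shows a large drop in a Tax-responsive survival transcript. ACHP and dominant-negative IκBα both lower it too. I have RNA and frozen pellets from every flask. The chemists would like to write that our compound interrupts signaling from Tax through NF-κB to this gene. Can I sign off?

Blot those pellets for Tax first, keeping the signal within the linear range. NF-κB activity helps sustain Tax protein in T cells, so all three treatments may have depleted it. Any Tax-responsive gene could then decline, whichever pathway it uses, and agreement among the treatments would settle nothing. Published experience is mixed and covers few cell lines, which is why your own blot matters.

If Tax is steady, this objection disappears. If it falls, measure its mRNA too. Transcripts can also drop in immortalized cells, but a larger protein loss suggests a post-transcriptional effect.

You then need a comparison at matched Tax protein. In a Tax-negative T-cell line, transfect a descending series of wild-type plasmid, topped up with empty vector, alongside compound-treated transfections. Plot untreated induction against measured Tax. For each treated sample, calculate (observed fold change − 1)/(fold change predicted at its Tax level − 1). A result near one is compatible with Tax loss alone, whereas a much smaller result supports a further NF-κB role in that line. Predictions near baseline tell you nothing.

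Meanwhile, report that the decrease could reflect weaker signaling, less Tax, or both.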